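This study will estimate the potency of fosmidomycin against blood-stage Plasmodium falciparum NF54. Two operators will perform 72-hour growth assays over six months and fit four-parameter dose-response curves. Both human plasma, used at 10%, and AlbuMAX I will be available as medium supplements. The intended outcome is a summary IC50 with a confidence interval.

An average over all runs would hide the medium's contribution to potency. Parasites salvage a protective plasma lipid, thought to be geranylgeraniol, and delipidation reduces the IC50 by about two thirds. We will therefore restrict the primary estimate to one plasma lot at 10%. Three paired assays of that donor's whole and lipid-depleted plasma will give the shift, calculated as whole IC50 divided by depleted IC50, provided drug-free growth is similar. Because salvage persists in depleted plasma and AlbuMAX I, neither will represent its absence. Each medium will be reported separately.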